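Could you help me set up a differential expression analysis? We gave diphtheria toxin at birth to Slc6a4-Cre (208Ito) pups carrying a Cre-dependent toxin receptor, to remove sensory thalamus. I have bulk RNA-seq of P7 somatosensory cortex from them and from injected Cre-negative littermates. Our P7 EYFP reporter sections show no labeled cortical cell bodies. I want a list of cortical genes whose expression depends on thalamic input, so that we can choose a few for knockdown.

First, image reporter cortex at P0, when you dosed. This driver faintly labels layer 6 then, and the signal disappears by P7 despite permanent recombination. Little receptor is needed, so you may have killed about half of those neurons, making their transcripts look input-dependent. That estimate is thinly supported, so count Tbr1-positive cells in both groups and stain for death daily, since it can peak around P5–P6 and then vanish. Flag layer 6 genes, and pursue candidates that change after a driver-independent thalamic lesion but not after ablating layer 6 alone.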